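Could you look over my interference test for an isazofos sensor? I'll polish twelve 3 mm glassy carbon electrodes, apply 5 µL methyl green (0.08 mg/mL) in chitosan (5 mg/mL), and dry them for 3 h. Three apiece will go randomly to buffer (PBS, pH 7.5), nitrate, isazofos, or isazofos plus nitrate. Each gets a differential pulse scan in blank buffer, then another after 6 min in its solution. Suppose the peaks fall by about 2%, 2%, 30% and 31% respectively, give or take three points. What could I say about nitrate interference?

I first wonder whether the peak could fall without any pesticide, since methyl green is water soluble and the first scan oxidises some of it. Leaching or scan damage would have to account for much of the 30% fall to mislead me. The buffer electrodes get the same two scans and the same wait, yet lose only 2%, so that doesn't hold up. Comparing each electrode with its own first scan also removes most of the variation in coating.

Next I ask whether nitrate could mimic isazofos or alter the response to it. Nitrate is not oxidised at the dye's potential, and chitosan is mostly uncharged at pH 7.5, so I expect little anion exchange, especially against the chloride already in PBS. The numbers agree: nitrate alone adds nothing to the blank loss, and the net isazofos response is 28 points without nitrate and 29 with it. A saturated sensor could conceal modest competition, but nothing here suggests saturation, and nitrate is an unlikely competitor for a neutral, fairly hydrophobic pesticide. An isazofos level within the calibration range covers that.

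Then I consider how small an effect could escape notice. If three points is the standard deviation between electrodes, the difference between two groups of three has a standard error of about 2.5 points, giving a 95% interval of roughly seven points either way. The one-point difference is well within noise, although a change of up to about a quarter of the isazofos signal is not strictly excluded.

I would say the design is sound and shows no detectable nitrate interference: at the concentrations tested, in pH 7.5 PBS with a 6 min exposure, nitrate neither gave a false response nor measurably changed the response to isazofos. I would report both concentrations, their ratio and the uncertainty alongside that statement.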